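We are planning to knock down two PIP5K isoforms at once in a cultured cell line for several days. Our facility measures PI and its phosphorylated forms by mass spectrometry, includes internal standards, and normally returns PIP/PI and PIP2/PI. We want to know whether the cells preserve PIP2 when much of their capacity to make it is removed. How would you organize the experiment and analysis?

Ask the facility for PI itself, corrected against its internal standard and nothing more, and read those values first. Joint knockdown of PIP5Kα and PIP5Kγ reduces measured PI per sample in MCF10A cells although viability is not significantly affected. Your line and isoform pair may or may not share that response. Should PI per cell decline, both ratios will be inflated, and a real PIP2 loss can look like preserved product with accumulating substrate.

Collect matched control and knockdown cultures in at least three experiments. Decide how large a PI shift would change your answer, and check that the confidence interval for the difference excludes it. A nonsignificant test is not sufficient.

With stable PI, use the ratios, and consider compensation if PIP2 holds. Without it, evaluate an independent input measure, making sure that its scatter is small enough for the effect you seek.

If neither route works, describe the knockdown result as undetermined. Then move to a 30-minute inhibitor dose series with vehicle controls, repeat the PI comparison, and confirm the response with another compound.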